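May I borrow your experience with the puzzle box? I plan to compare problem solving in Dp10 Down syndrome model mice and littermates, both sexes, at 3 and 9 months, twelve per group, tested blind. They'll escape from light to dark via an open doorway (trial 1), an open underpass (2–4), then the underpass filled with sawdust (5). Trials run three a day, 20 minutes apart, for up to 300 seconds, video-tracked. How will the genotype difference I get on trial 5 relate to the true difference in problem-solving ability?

What the video records is time to reach the dark compartment. On trial 5, that includes wanting to leave the light, finding the underpass, working out that the sawdust can be moved, and moving it. So I should ask what I would see if problem solving were identical in the two genotypes.

Weaker digging could produce a delay by itself. But clearing loose sawdust from a short underpass is light work, probably taking seconds to tens of seconds once a mouse commits to it. To add a minute, the impairment would have to make digging several times slower. Dp10 is a comparatively mild model, and I wouldn't assume it shares the motor problems of models such as Ts65Dn. Nine months is also too young for frailty to be a likely explanation. I consider this a small risk, and the videos can separate time before digging from time spent digging.

A difference in light aversion or exploration could also change latency. That should already appear on trials 1 to 4, which use the same incentive and, from trial 2, the same route. If the genotypes escape similarly by trial 4 and diverge on trial 5, motivation or locomotion becomes a poor explanation.

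Could the 300-second limit hide a difference? It would if many mice timed out, but sawdust is an easy obstacle that most should clear well within that time. I would treat the occasional failure as a censored observation.

I therefore expect the trial 5 difference to be a fair, if noisy, reflection of the true difference in problem solving, in both direction and rough size. Equal ability should give similar latencies, and a real deficit should give a delay that emerges with the sawdust. I would run it as planned and read trial 5 alongside the open-underpass trials.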